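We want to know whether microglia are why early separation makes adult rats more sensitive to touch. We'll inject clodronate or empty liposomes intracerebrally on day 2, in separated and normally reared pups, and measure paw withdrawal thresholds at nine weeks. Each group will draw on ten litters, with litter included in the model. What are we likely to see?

Litter effects would be most people's first question, but you have replicated and modeled them. I'd look instead at your placebo, which reaches the cells under investigation. Two mild challenges to one cell population can sometimes leave a lasting mark where one leaves none.

Separation would be your first challenge, and injected liposomes your second. You could get lower thresholds in separated vehicle rats and normal ones after clodronate, then wrongly conclude that separation is enough to sensitize a rat through its microglia.

Newborn rats' microglia engulf empty liposomes and, on sparse evidence, can change shape afterward. Whether that affects touch is unknown, but depletion might be preventing a sensitivity that your dosing helped establish. Include saline-injected and uninjected pups in both rearing conditions. Saline against uninjected tests the procedure, and empty liposomes against saline tests the vehicle. For each sex, calculate the separation effect within every treatment, and accept your explanation only if it is similar across the three controls and smaller with clodronate.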